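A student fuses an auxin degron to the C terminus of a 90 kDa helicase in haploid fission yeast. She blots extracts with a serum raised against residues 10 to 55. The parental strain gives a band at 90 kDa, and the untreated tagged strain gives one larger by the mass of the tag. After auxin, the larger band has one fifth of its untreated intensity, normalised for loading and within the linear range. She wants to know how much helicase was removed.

**1. When can tagging make a serum miss a protein that is present?**

This can happen when the serum targets the tagged end, where fusion may destroy an epitope that requires the free terminus.

**2. Does that apply to her blot?**

No. Her serum binds near the N terminus, far from the degron, and it plainly detects the fusion in untreated cells.

**3. What should she report?**

She can take the fading band at face value. Depletion is 1 − (treated / untreated) = 1 − 0.2, or 80%.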